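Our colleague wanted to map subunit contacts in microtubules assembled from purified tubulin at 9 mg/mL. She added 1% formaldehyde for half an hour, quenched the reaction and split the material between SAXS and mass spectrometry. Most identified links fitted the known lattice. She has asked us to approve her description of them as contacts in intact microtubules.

The description is not yet supported. A dose suitable for cells can disrupt purified assemblies and aggregate their subunits within 10 minutes, while leaving most identified links structurally plausible.

She should first compare her background-subtracted scattering with that of untreated microtubules. Smeared oscillations or extra intensity below q of about 0.5 nm⁻¹ would disqualify the preparation.

For the repeat, the important change is the reagent. BS³ at 1-10 mM generally maintains the scattering profile for up to an hour. She should dissolve it immediately before use in amine-free buffer near pH 7.4, begin at 1 mM and sample around 30 minutes, quenching with 50 mM Tris, pH 8. She can then select the mildest condition that shows enough linkage on a denaturing gel and preserves the curve.

Free tubulin also contributes signal. She should pellet an untreated aliquot, cross-link its supernatant identically and subtract that scattering at matching times. Links also found in the supernatant should be set aside before she checks the remainder against a Cα limit of about 30 Å.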